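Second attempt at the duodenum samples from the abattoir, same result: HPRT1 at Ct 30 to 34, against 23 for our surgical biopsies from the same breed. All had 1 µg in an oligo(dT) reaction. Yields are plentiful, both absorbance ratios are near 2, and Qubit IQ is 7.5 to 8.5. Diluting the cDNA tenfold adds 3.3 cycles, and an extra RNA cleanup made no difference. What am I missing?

The abattoir RNA is most likely degraded. Duodenum digests itself within minutes of death, Qubit IQ can miss the damage, and oligo(dT) needs unbroken transcripts. Your dilution and cleanup argue against inhibitors.

1. Run both sets on a TapeStation or gel, looking for smearing and 28S loss. If they're intact, check RNA input by Qubit and match the tissue layers sampled.
2. Collect again straight after evisceration, away from the pancreas. Rinse in cold saline and freeze thin mucosal pieces on site, or use ten volumes of RNAlater. Homogenize in TRIzol without prior thawing.
3. To salvage existing RNA, use random hexamers and amplicons under 100 bases, comparing only samples of similar integrity.

If the line can't release gut within about 15 minutes, try a smaller abattoir or use biopsies.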